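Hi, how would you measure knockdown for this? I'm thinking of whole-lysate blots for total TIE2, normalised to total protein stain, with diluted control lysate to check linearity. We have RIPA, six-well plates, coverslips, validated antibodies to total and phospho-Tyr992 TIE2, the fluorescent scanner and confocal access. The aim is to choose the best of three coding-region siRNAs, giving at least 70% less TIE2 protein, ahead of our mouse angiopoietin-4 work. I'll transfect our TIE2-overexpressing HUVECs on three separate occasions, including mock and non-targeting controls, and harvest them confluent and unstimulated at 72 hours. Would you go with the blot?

A 70% cutoff asks the blot to distinguish roughly a third of the control signal from a half or a fifth. Blots can do that when the protein extracts consistently, the antibody is specific and the signal is proportional to the amount loaded. Overexpression mainly threatens the last of these, because a saturated control band makes knockdown look weaker than it is. Your diluted control lysate and fluorescent scanner deal with that directly, and the total protein stain spares you a saturated housekeeping band.

Extraction would worry me more if ligand were driving TIE2 into junctions or matrix contacts, or triggering its internalisation, to different degrees between wells. Your cells will all be confluent and unstimulated, and RIPA normally solubilises this kind of receptor well. Whole lysate also captures both surface and internal pools, which suits a criterion written in terms of protein abundance. The phospho-Tyr992 antibody would mix abundance with activation, while confocal imaging would add field selection and background correction without improving the ranking.

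The usual siRNA logic was built around endogenous transcripts, so it matters whether it carries over to a transgene. An siRNA against an untranslated region can miss an expression construct entirely, but yours target the coding region, which an ordinary human TIE2 cDNA shares with the native message. A recoded construct would be an exception, though nothing you describe suggests one, and the blot would correctly show that too much protein remained. Likewise, strong expression may make 70% harder to reach, but that is precisely what you need to learn about these cells.

Seventy-two hours is a reasonable interval for existing receptor to turn over. The mock and non-targeting wells will show whether transfection itself shifts TIE2, and three separate occasions will show whether the winner is consistent. The mouse origin of your later ligand has no bearing on this measurement.

Yes, I would go with the blot as you have designed it, and take forward the siRNA that most consistently clears 70% against the non-targeting control.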